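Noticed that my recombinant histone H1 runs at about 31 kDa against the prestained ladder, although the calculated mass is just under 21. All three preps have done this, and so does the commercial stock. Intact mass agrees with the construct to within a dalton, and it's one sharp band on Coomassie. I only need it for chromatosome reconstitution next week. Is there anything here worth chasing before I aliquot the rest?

No, go ahead and aliquot it. Histone H1 normally runs at around 30 to 33 kDa on SDS-PAGE. It is very rich in lysine, and that positive charge offsets some of the charge from bound SDS, so it migrates more slowly than its mass predicts. Your intact mass confirms the right product, and the single sharp band argues against the tail degradation that commonly troubles H1 preps.

Snap freeze single-use aliquots in low-binding tubes and store them at minus 80°C. Around 1 mg/mL or above in a neutral buffer with 10% glycerol is a reasonable choice. H1 sticks to plastic and glass when dilute, so make working dilutions on the day.

The number to be careful with is the concentration. Most H1 variants have no tryptophan and very little tyrosine, so A280 is weak and easily inflated by traces of nucleic acid, while Bradford against BSA can be well off. Use the extinction coefficient for your construct on a concentrated sample, or measure at 205 nm if your buffer allows. Calculate molarity from the true mass of just under 21 kDa.

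For next week, run a small titration before committing your nucleosomes, for example 0, 0.5, 1, 1.5 and 2 H1 per nucleosome, using DNA with linker on both sides of the core. Check it on a 5% native polyacrylamide gel in cold 0.25 to 0.5× TBE, and choose the lowest ratio that gives a complete, discrete shift. Smearing or material in the wells usually means too much H1. If direct addition aggregates even at low ratios, add H1 at about 0.6 M NaCl during the salt dialysis instead.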